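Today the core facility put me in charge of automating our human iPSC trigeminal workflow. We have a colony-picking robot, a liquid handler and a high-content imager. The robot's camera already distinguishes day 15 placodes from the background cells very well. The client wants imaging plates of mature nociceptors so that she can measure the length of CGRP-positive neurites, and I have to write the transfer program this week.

An accurate picker would work against me here. Whether a hand or a robot isolates the placodes, they lose the neighboring flat cells that apparently sustain CGRP expression. I could end up with beautiful neurites and an empty CGRP channel.

So I'll program the liquid handler to harvest whole wells with Accutase, mixing gently to single cells after a digestion time I set by eye. It will dispense 200,000 total cells/cm² onto Matrigel, in medium made with N2, B27 minus vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. For our 0.32 cm² wells, I get 64,000 cells each. Evidence is sparse and that number is only scaled by area, so I'll bracket it and compare overgrowth and soup-evoked CGRP release.

Imaging starts no earlier than day 55, because young neurons of either fate stain for CGRP. I'll add a neuronal co-stain and use it as a mask. That lets the software exclude the flat cells from the measurement while they stay in the well.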